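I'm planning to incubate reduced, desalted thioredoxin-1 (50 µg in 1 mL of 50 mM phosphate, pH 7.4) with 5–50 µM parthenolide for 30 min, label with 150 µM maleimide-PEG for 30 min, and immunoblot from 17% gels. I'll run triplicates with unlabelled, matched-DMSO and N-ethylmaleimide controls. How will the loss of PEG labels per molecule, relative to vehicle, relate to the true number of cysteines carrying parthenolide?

At about 12 kDa, the thioredoxin is roughly 4 µM, giving about 21 µM thiol if it is the five-cysteine human protein. Maleimide-PEG is therefore in roughly sevenfold excess, and each cysteine occupied by parthenolide should become unavailable to it.

A pH shift could in principle change thiol reactivity or oxidation and mimic modification. However, parthenolide is a neutral lactone, and the phosphate is in at least thousandfold excess. Even complete hydrolysis would move the pH by only a few thousandths of a unit, whereas a meaningful effect would need tenths. This can be dismissed, and the matched DMSO covers the solvent.

Parthenolide's Michael adducts can also reverse, allowing maleimide to capture the released thiols and cause undercounting. For that to matter, the adduct half-life would have to be comparable to the 30-minute labelling period. Reversal of such adducts is usually slower at neutral pH, so the loss should be modest, provided samples are not heated at length with active maleimide. Free parthenolide reacts too slowly to compete appreciably during labelling.

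The remaining concern is that some cysteines may escape PEG through burial, crowding or air oxidation. Vehicle subtraction accounts for that baseline, but drug bound at a site that never takes PEG would be invisible. Maleimide's speed and excess favour extensive labelling, and the vehicle ladder will show any shortfall. If it falls well below five labels, labelling in SDS should expose buried sites.

The loss of PEG labels should therefore track parthenolide occupancy approximately one for one among the cysteines labelled in vehicle, with any error more likely a modest underestimate. Labels should be counted as ladder steps between the N-ethylmaleimide or unlabelled band and the vehicle band, since PEG migrates anomalously. Averages drawn from band intensities will be semiquantitative because PEG affects transfer and antibody binding, and exact stoichiometry would need intact mass measurement.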